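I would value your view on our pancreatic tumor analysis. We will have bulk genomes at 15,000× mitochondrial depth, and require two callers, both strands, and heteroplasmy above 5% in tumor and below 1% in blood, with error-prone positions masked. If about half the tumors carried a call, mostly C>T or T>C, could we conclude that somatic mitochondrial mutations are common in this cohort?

Whenever rare changes are picked out of masses of normal material, I ask whether background mistakes alone could fill the list. Single-nucleus genotyping from amplified RNA, for instance, can label too many cells mutant, possibly because it creates spurious molecules. The corresponding trouble in tumor mitochondria is a crop of false calls, enriched for T>G, which inflates counts when the 1–5% range is admitted.

Your rules already exclude that range. Above 5%, with those filters, standard calling is dependable, and the substitutions you describe are the expected ones. So yes, you could draw that conclusion. Report the proportion of tumors with a mutation above your stated threshold.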